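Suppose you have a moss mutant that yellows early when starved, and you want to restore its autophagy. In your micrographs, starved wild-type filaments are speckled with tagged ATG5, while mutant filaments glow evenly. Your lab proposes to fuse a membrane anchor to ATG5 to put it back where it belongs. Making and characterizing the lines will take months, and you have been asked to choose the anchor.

Before you choose, ask what the anchor is supposed to repair. The project assumes that ATG5 is off the membrane, and your pictures cannot tell you that. Imagine a crowd holding candles on a distant hill. When they stand together, you see a light. When they spread out, you lose it, although everyone is still on the hill. Your mutant could have more ATG5 on membranes than the wild type does.

So we begin at the centrifuge. Take both genotypes, fed and starved, with the same tissue and timing as in your micrographs. Grind them cold in sucrose buffer, leaving out detergent. Spin twice at 1,600 × g for 15 minutes, put some cleared lysate aside, and bring down the membranes at 137,000 × g for 20 minutes.

Now blot lysate, supernatant and pellet for the ATG12–ATG5 conjugate and ATG18. The lysate tells you whether the proteins are still present and ATG5 is still conjugated. A PIP aquaporin and soluble UGPase tell you whether the separation worked. Divide each pellet signal by its aquaporin signal, and express the starved mutant relative to the starved wild type.

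Next, ask separately whether ATG8 gets its lipid. Sample near 30 minutes and run a 13% gel with 6 M urea beside an atg5 null, which lacks the lipidated band. Follow a time course with and without concanamycin A to account for degradation.

What does this mean for your anchor? If the pellet loses ATG5 while the total holds, tethering is a reasonable experiment. If ATG5 stays and lipidation falls, you should investigate what happens after binding, up to lipidation. If both hold up, look at assembly, because plants can lipidate ATG8 without initiating normally.

Remember that a pellet can hide aggregates and does not identify the membrane. Use flotation and immunoelectron microscopy to settle those points before you commit to a construct.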